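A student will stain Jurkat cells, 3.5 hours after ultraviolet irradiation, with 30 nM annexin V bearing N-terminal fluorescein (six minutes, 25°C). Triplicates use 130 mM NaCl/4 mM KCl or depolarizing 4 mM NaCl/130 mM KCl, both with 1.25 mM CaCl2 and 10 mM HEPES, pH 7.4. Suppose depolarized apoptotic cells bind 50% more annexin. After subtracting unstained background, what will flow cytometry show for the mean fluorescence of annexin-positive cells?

If this experiment gave a wrong answer with clean controls, the hidden step would be the conversion of bound protein into light. Unstained cells correct for autofluorescence, but they cannot tell you whether each fluorescein is equally bright in the two buffers. Could depolarization itself change that brightness? To erase a 50% binding increase, it would have to dim each label by a third. Fluorescein is sensitive to pH, but this label sits on a protein outside the cell, in buffer held at pH 7.4, about a unit above its pKa. That much dimming would need a local drop of very roughly 0.8 pH units. The transmembrane voltage falls almost entirely across the bilayer, which the dye does not enter, and exchanging sodium for potassium leaves ionic strength and chloride unchanged. Neither cation appreciably quenches fluorescein, so I would expect a difference of a few percent at most.

Crowding could also hide some of the increase, since closely packed fluoresceins quench each other. However, a single N-terminal label on a 36 kDa protein keeps the dyes fairly well separated, and a short incubation at modest calcium is unlikely to pack the surface completely. This might trim the ratio, but it should not remove it.

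Finally, extra binding could lift dim cells over the positive threshold and pull down the mean of that gate. This matters if many cells lie near the boundary, whereas annexin-positive Jurkat cells usually stand well clear of the negatives. The histograms will show whether that holds.

You should therefore see the background-subtracted mean fluorescence of annexin-positive cells rise to about 1.5 times its value in the high-sodium buffer. On a logarithmic axis, that is a modest rightward shift of about 0.18 decades, with little change in the percentage of positive cells, and it can fairly be read as more bound annexin.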